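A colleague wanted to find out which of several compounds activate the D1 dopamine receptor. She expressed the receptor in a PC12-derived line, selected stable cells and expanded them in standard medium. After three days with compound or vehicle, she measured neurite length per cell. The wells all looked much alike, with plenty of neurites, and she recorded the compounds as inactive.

That verdict is premature. These cells release dopamine, which apparently activates their new receptor even after stable selection, so background outgrowth could hide an agonist. She should grow and plate them in 10 µM haloperidol to block D1, then wash thoroughly the next day. Washing alone lets outgrowth resume, so every assay well needs 10 µM reserpine throughout to deplete dopamine. After 48–72 hours, she should subtract neurite length per cell with vehicle from that with compound. These doses come from one line, so she should first confirm that a known agonist restores outgrowth.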